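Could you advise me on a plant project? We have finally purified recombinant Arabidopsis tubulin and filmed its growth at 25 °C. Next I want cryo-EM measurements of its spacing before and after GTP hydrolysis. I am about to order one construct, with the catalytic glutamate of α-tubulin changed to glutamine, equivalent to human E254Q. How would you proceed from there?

Order the asparagine version as well. Human E254Q by itself makes curved microtubules, elongates and nucleates excessively, and probably understates cap expansion twofold, an artifact you could mistake for a plant trait.

Start with one part Q to four parts N, at 10 µM total with 1 mM GTP. That proportion is not established for plants, so vary it, keeping Q the minority, until straight microtubules grow at your wild type's speed. Confirm that nucleation, persistence length and protofilament counts also agree. Then freeze that mixture undecorated, and describe it as a mimic.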